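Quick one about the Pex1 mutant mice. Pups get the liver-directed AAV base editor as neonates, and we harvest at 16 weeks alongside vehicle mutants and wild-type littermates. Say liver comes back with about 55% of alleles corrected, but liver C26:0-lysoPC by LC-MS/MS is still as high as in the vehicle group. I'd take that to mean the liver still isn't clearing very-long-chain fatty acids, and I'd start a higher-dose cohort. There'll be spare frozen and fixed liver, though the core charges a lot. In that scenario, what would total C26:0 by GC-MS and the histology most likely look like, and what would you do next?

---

I'd start with what 55% means in bulk liver. Hepatocytes supply only part of the DNA, and your vector favours them, so their correction rate is probably higher. Pex1 disease is recessive and many hepatocytes are polyploid, so most should now carry at least one working allele. That makes underdosing an awkward explanation for a marker that hasn't moved at all.

Could the corrected alleles be nonfunctional? Bystander edits could do that, but your existing reads should show them, and I'm assuming 55% means clean correction. Slow recovery also seems unlikely after nearly four months, and patchy delivery should still produce a partial fall.

That leaves the question of whether C26:0-lysoPC reports hepatocyte oxidation. It is a small fraction of total C26:0, and its level also depends on phospholipid turnover and exchange with the circulation. The rest of the mouse remains largely mutant, so imported lipid, trapped blood and unedited nonparenchymal cells could keep that pool high while hepatocytes clear fatty acids well. I can't tell which source would dominate. GC-MS after hydrolysis counts C26:0 across the much larger lipid pools, so the two measurements need not agree.

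My expectation, with moderate confidence, is that total C26:0 would be well below vehicle and possibly near wild type. Histology would most likely improve too, with less lipid accumulation and hepatocyte injury, perhaps leaving scattered abnormal patches.

I would hold off on the higher dose and send frozen liver from all three groups for total C26:0 first. Even at your core's prices, that should cost less than another 16-week cohort, and the fixed tissue can wait for the result. If total C26:0 has fallen, the lysoPC was understating rescue. Only if it also remains high would I reopen the question of dose.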